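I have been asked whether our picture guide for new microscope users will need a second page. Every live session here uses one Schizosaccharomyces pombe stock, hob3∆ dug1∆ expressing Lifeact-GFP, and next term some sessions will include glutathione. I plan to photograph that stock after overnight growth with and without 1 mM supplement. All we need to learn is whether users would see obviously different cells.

Could the reporter trip me up? It could if I wanted to claim that glutathione leaves the mutant's shape alone. Without the tag, this double mutant returns to roughly wild-type width on glutathione, although Lifeact-GFP cells look no different, so that claim would need untagged measurements.

Our guide, though, only shows what users will see, and they will always see tagged cells. An untagged culture could not change which pictures belong in it. I will photograph the usual stock in both media and add a page only for an obvious difference.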